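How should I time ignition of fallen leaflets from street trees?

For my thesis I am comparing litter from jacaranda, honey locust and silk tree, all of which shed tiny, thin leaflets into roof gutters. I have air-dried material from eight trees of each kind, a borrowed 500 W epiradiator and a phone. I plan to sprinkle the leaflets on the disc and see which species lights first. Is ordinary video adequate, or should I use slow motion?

The time you record is mostly the time a leaflet takes to dry and get hot enough to give off combustible vapour. Thin tissue on a very hot surface can get there almost immediately. Slow motion would then just show leaflets catching while you are still sprinkling, with no usable interval for any species.

Change the heat exposure instead. Mount a wire screen about 1 cm above the disc, and use a thermocouple to look for 370–400 °C at the empty screen. A 2-mm mesh is the starting choice, provided your leaflets do not fall through. Add 0.2 g in one quick movement. Fine grass takes around 1–4 s this way, so 25 frames per second is enough.

The basis for this recipe is narrow and does not cover your trees, so rehearse with your thinnest and thickest litter. Widen the gap if it flames on arrival, and narrow it if it only chars. Then keep one gap for all species, and remember that the result describes leaflets and cannot predict how a full gutter would burn.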